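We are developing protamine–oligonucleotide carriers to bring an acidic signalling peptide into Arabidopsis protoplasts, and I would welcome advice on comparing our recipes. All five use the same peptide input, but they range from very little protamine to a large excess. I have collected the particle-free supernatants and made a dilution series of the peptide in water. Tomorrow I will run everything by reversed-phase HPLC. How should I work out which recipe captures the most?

Your vials will differ widely in leftover protamine, and your standards have none. Where it is scarce, part of an acidic peptide can remain in the system and join the following injection. That can depress the calibration, inflate dilute samples and possibly reorder your recipes. Raising the final acetonitrile may achieve nothing.

Put 10 µL of 1.5 mg/mL protamine into 190 µL of every standard and supernatant, even the protamine-rich ones. Totals can differ provided each vial has enough. Use four or more independently duplicated standard levels, run at the start and finish. Plot area against concentration before spiking, then rank recipes by 100 × (1 − free/applied peptide).

Treat this 75 µg/mL addition as provisional, because its support is narrow and qualitative. Compare protamine-only blanks injected after spiked and unspiked top standards, looking for negligible peptide after the spiked one. Your ranking particularly depends on area staying level up to the largest total protamine. Try a bigger addition if either test fails. Also confirm recovery from a real supernatant, and do not proceed if you see turbidity or coelution.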